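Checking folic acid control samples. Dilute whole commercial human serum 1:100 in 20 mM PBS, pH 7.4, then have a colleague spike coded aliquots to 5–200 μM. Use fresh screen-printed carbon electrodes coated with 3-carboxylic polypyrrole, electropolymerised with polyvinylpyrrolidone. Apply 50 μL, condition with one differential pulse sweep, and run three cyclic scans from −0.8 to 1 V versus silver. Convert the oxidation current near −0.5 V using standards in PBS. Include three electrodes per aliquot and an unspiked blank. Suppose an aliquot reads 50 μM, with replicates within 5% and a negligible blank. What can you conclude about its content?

Let's imagine that 50 μM turns out to be wrong and work backwards. Agreement between electrodes shows precision, and the blank shows that serum gives no peak of its own. Neither would reveal something that suppresses the folic acid signal equally in every serum aliquot while leaving the PBS standards alone.

Protein fouling could do that. Serum contains roughly 70 mg/mL of protein, so after dilution we have about 0.7 mg/mL, still enough for some adsorption. To change our reading materially, though, it would have to block a sizeable share of the response within a few minutes. We use each electrode once, and its hydrophilic, carboxylated coating is negatively charged at pH 7.4, as is albumin, which discourages sticking. A small molecule can also pass through a patchy protein layer. Slight suppression is plausible, but we have little reason to expect a large loss.

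Could protein instead hold the folic acid in solution? We have roughly 6 μM albumin against 50 μM analyte. Even filling one site on every albumin molecule would remove only about 12%, and binding is weak enough that the actual loss should be much smaller.

We might also wonder about an oxidation signal as negative as −0.5 V. Starting at −0.8 V reduces the pterin ring, which can then be reoxidised in that region, so the assignment makes sense with standards scanned the same way. Urate and ascorbate oxidise at much more positive potentials and are diluted to a few micromolar or less, consistent with our negligible blank.

We can conclude that the aliquot contains approximately 50 μM folic acid, essentially all from the spike, since native folate is below nanomolar after dilution. We do not multiply by 100, because spiking followed dilution. Opening the code will give us recovery directly and show any modest bias from calibrating in buffer.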